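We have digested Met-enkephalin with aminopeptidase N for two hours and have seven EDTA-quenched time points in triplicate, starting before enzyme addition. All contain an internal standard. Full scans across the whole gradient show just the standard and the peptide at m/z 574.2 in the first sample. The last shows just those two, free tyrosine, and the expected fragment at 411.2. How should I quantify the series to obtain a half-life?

Follow m/z 574.2 against your internal standard and fit its decline in the ordinary way.

With a methionine peptide, the parent ion alone overstates cleavage when some of the uncut material turns into sulfoxide. Here that would produce a peak at 590.2, usually eluting earlier, or at 606.2 with a second oxygen. Your scans cover the entire gradient and show neither, even after two hours with the actual enzyme preparation. Oxidation is negligible in this digest, and there is nothing to add to the parent.

First, set up selected ion monitoring for the parent, the standard and the fragment at 411.2. Use a short dilution series to confirm that the parent's response is linear over the range you need.

Second, inject all three series under identical conditions, keeping the vials cold and sending the EDTA front to waste. Place a blank after a concentrated sample to check for carryover.

Third, integrate the parent with consistent boundaries and divide its area by the standard's area in the same injection. Call this ratio R. Within each replicate, the percentage left at time t is 100 × R(t)/R(0).

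Fourth, plot ln[R(t)/R(0)] against time, leaving out points below the quantification limit. If the plot is straight, its slope is −k and the half-life is ln(2)/k. Fit the replicates separately and give their mean and standard deviation. If it bends, consider enzyme saturation or fading activity before quoting a single rate constant.

Finally, check that the fragment appears as the parent falls. Together with free tyrosine, it is direct evidence of cleavage. Its area need not match the parent's loss, because it ionizes differently and can be trimmed further. State the enzyme concentration, substrate concentration and temperature alongside the half-life, since the value applies to those conditions.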